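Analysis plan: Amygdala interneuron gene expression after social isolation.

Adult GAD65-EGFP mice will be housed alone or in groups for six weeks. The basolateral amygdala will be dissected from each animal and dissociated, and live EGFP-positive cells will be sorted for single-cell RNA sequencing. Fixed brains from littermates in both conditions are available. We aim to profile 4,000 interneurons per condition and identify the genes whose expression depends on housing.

Cell identity will be assigned from transcripts before any housing comparison. This reporter favors interneurons in cortex, but around a third of the cells it labels in the basolateral amygdala appear to be glutamatergic. Pooling the sorted cells could therefore present principal neuron responses as interneuron responses. A cleaner sort will not help, because these neurons are themselves fluorescent.

Cells expressing Gad1, Gad2 and Slc32a1 will be classed as inhibitory, and those expressing Slc17a7 as excitatory. Ambiguous profiles will remain unresolved. The primary comparison will use inhibitory cells only and will be repeated with unresolved cells added. All three classes will be reported.

Because the expected fraction rests on limited antibody evidence, we will first stain several littermate brains for CaMKII and interneuron markers, with confirmation by Slc17a7 and Gad1 in situ hybridization. Taking p as excitatory green cells divided by green cells examined, we will profile at least 4,000/(1 − p) cells per condition, provisionally 6,000.

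Dissociation and gating may shift the excitatory share, but a value near zero will trigger a review of annotation and sampling.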